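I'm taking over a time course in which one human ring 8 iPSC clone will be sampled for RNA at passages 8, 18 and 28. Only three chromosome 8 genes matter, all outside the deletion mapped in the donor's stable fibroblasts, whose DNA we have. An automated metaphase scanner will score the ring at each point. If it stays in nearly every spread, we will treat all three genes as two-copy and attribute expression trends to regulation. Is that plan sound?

It isn't sound yet. The scanner tells me whether dividing cells contain a ring, and scoring more spreads won't tell me what that ring contains. In iPSCs, segments of a ring chromosome can be lost or gained while the ring stays visible and the donor's fibroblasts stay unchanged. A falling transcript could simply be following a falling copy number.

The essential change is to take DNA from each of the three RNA harvests. I can't let passage 8 stand in for the rest, or assume it matches the donor, since early passages can already be altered.

I'll start with a CGH + SNP array on the first harvest, read beside the donor profile and at least 25–50 banded metaphases. That gives this line its own map. I'll look beyond chromosome 8 too, especially for trisomy 12 or 17.

Because only three regions matter, I can follow the series by digital PCR. I need an assay for each gene, one inside the known deletion, and a reference on another chromosome, preferably neither 12 nor 17. I'll run donor DNA alongside every harvest. With a two-copy reference, mean copy number is twice the target concentration divided by the reference concentration. The deletion assay earns its place because a rise towards two copies would warn me that a duplicated normal homologue may be replacing the ring.

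If a harvest differs from the donor, I'll use a SNP array and interphase FISH to distinguish segmental change, ring loss and isodisomy. That means fixing some spare cells each time. From a calibrated array with a two-copy reference, I can turn a log2 ratio L into mean copies with 2 × 2^L.

I'll keep the two-copy labels wherever the matching DNA supports them. Elsewhere I'll first try relabelling that time point from its own array, and if the question demands constant dosage, I'll restart with a verified clone.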